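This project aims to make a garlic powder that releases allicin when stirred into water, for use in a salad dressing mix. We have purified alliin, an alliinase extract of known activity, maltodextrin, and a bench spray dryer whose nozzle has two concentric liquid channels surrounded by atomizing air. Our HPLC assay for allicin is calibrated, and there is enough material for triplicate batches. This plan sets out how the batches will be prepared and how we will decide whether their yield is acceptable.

The primary batches will have alliin in the inner channel and alliinase in the outer. Enclosing the enzyme in the core seems safer, but it tolerates mild drying in maltodextrin well, and that arrangement can cost a fifth or more of the yield. Any allicin formed during drying is liable to be lost before use.

The probable cause is diffusion. Bulky enzyme collects at the droplet surface, which solidifies first, while small alliin spreads into the core, which dries last. Enzyme placed there meets its substrate while still wet and active.

1. Both feeds will contain 3% maltodextrin and run at 2.5 mL/min each. The inlet will be 120 °C and the outlet no hotter than 50 °C.
2. Alliin will be 2% of carrier mass. The enzyme-to-substrate mass ratio will start at 1:10, adjusted for the extract's activity.
3. We will also dry each ingredient separately and blend the powders at matching loadings, giving a reference that cannot have reacted in the dryer.
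4. Each sample will be dissolved, left for an hour, and assayed. Since two alliin molecules give one allicin, percentage yield is 100 × mg allicin / (0.46 × mg alliin loaded in the sample). A batch passes if it matches the blend within replicate variation.
5. Low samples will receive fresh enzyme and be assayed again. Recovery will indicate too little active enzyme. No recovery will indicate that alliin was already lost, prompting checks of the feed connections and moisture exposure.
6. Powders will be sealed and kept dry from collection onward, since humid air can remove most of the yield in about a week. Leucine would protect them only briefly.

Support for this arrangement is narrow, and the diffusion mechanism is inferred. We will therefore include batches with the feeds exchanged to confirm the choice on our dryer.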